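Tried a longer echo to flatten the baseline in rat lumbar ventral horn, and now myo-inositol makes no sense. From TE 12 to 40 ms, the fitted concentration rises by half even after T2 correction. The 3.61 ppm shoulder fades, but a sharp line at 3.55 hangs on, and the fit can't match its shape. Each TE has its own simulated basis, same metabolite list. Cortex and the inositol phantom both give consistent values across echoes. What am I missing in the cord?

You're almost certainly seeing glycine. It gives a singlet at 3.55 ppm and is much more abundant in ventral horn than in cortex, so it may dominate that peak even at short TE. As TE lengthens, the inositol multiplet dephases through J-coupling while the singlet persists, so a fit without glycine inflates inositol to cover it. T2 correction can't fix that, and it explains why cortex and the phantom behave.

- Add glycine to both basis sets and refit your existing data out to 4.2 ppm, so inositol's 4.06 ppm resonance helps constrain it. The 3.55 ppm residual should vanish and inositol should agree much better across echoes. Expect the TE 12 value to drop too, with little change in cortex.
- If glycine is already listed, check that it isn't being omitted or constrained by the fit, and that its shift is right.
- Check the correlation between the two estimates. If it is strongly negative, fit both echoes jointly, or estimate glycine at the longer echo and constrain it at the shorter one, allowing for its T2.

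For direct confirmation, acquire a spectrum near TE 70 ms, simulating first to find where inositol is weakest for your sequence. Spiking your phantom with glycine should also reproduce the drift.

I'd keep TE 12 for inositol and handle the baseline with a metabolite-nulled cord spectrum, which also addresses any leftover drift from macromolecules. Inositol may be the harder of the two to measure, so look for Cramér-Rao bounds within about 15%. If your linewidths won't allow separation, report inositol plus glycine at that echo, and don't read a rise in the sum as gliosis without staining.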